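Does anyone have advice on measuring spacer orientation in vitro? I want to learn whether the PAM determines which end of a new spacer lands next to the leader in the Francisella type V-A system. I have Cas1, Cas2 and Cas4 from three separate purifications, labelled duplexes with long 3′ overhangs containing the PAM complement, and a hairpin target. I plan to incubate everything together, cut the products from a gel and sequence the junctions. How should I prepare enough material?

The detail that matters is that your proteins were purified separately and your DNA still needs trimming. Under those conditions Cas1 can shut down Cas4, unlike the activation seen in some type I systems. Expect no band to excise from a simultaneous mix. Give Cas4 its turn first.

1. Make a buffer of 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Cas4 needs the reductant.
2. Run a Cas4 titration and time course on about 10 nM 5′-labelled duplex. The PAM complement stalls this 3′ to 5′ exonuclease, but it can still destroy the substrate. Look for shortened DNA that persists. Full-site integration prefers 27–29 nucleotides overall with overhangs of 4–6, and fails with overhangs below 3.
3. Pretreat with Cas4 alone, using about 5 µM for 30 minutes at 18 °C unless your titration indicates otherwise.
4. Add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, and incubate for 30 minutes at 30 °C. Extra Cas2 favours full-site products.
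5. Stop with EDTA and proteinase K, and separate half-site from full-site products by denaturing PAGE.
6. Alongside, run simultaneous and no-Cas4 reactions, plus a pre-trimmed substrate without Cas4 to check the integrase. Compare cleavage with and without Cas1 to identify inhibition, and use catalytically inactive Cas4 to exclude contaminating nucleases.
7. Pool successful reactions, recover the products and sequence their junctions. Score PAM removal as well as orientation.

Products of Cas4 pretreatment remain uncharacterised, so a band proves neither correct processing nor direction. Before drawing conclusions about cells, compare with a co-expressed, co-purified complex, which also supports integration. The order effect itself rests on qualitative gels from one system. Manganese, 37 °C and plasmid targets are untested, so do not count on them to rescue your original plan.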